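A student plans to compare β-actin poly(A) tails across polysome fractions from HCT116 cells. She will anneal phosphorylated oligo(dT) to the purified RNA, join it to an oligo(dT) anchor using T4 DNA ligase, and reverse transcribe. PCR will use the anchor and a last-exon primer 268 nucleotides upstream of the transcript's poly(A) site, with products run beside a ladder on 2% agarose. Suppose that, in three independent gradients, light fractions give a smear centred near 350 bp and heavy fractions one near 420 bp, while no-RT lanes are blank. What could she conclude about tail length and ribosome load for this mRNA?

The obvious reading is that β-actin mRNA carrying more ribosomes has longer tails. Each product contains 268 bp of transcript, the tail and a short anchor sequence. Allowing roughly 20 bp for the anchor gives tails of about 60 nucleotides in light fractions and 130 in heavy ones. The blank no-RT lanes argue against contaminating DNA.

Could the two sizes represent different isoforms? The primer lies in the last exon, so alternative promoters or upstream splicing cannot alter the product length. Most of the message in one set of fractions would have to end at a different cleavage site about 70 nucleotides away. β-actin predominantly uses one poly(A) site, so a minor isoform is very unlikely to move the centre of the whole smear that far.

The tail interpretation therefore holds. A 70 bp shift is easily resolved on 2% agarose and appears in all three gradients. She can conclude that, for this mRNA, higher ribosome load is associated with tails roughly 70 nucleotides longer, although the comparison does not establish cause.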